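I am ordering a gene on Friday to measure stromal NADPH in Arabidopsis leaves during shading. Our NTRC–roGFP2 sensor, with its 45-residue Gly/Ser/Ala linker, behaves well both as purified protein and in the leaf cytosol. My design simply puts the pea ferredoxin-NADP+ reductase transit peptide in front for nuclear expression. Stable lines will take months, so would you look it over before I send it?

Shorten the linker to 30 residues in your main construct. The 45-residue linker can stop this sensor from accumulating in chloroplasts, however well it works in the cytosol, and the shorter one allows targeting without weakening the NADPH response. Keep your transit peptide, both NTRC catalytic domains and the Gly/Ser/Ala composition. Order the original length alongside it with the same peptide. The evidence is only qualitative, so express both transiently and image them against chlorophyll fluorescence before making stable lines. Try this before any stronger peptide or different linker composition.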